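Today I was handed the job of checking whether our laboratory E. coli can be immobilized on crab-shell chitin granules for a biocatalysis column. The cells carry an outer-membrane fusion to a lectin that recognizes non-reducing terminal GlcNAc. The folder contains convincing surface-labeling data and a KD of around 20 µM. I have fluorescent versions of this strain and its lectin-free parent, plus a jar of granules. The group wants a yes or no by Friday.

A quick "no" from rinsed granules might blame the bacteria for a shortcoming of the support. The jar is full of GlcNAc, but my lectin can use just one residue per chain, and that may be hidden in a crystallite. At this affinity, I need several reachable ends beneath each cell. Calculating total ends won't tell me whether I have them.

So I'll nick the chains with chitinase first, saving some untouched granules to run alongside. My starting guess is a Trichoderma endo- and exochitinase blend at 0.1–1 mg/mL, pH 6 and 25 °C, for 15, 60 or 240 minutes. Afterward I must wash well, or liberated sugars could occupy the lectin.

I'll put each strain on each material, wash identically and compare attached/(attached + free) in about ten fields. I want the least digestion that gives lectin-dependent coating on intact granules. Free GlcNAc should suppress that coating.

I'm extrapolating from yeast on one kind of bead, and the buried-end explanation is an inference. My untreated sample will show whether digestion helps here. Long-term retention in the column needs its own test.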